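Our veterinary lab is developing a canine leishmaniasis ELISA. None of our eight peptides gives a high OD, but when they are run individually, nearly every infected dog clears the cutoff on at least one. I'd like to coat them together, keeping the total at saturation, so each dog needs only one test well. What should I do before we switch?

Peptides coated together typically give less signal than a serum's best one alone, even in antigen excess, probably because fewer antibodies can attach by both arms. Strong peptides tolerate this, but middling ones like yours may lose twenty or more points of sensitivity.

Findings vary between labs, so measure it. Run the blend and individual wells on the same dogs with identical reagents, including weak reactors. Derive the blend's own cutoff from uninfected dogs and compare detection at equal specificity. If too many cases vanish, stay with individual wells or seek stronger epitopes.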